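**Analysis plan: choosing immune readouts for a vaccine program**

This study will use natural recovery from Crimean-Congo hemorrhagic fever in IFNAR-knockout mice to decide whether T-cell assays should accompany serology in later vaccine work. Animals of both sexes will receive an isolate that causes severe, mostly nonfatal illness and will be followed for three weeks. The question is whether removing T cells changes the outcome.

**Groups.** Isotype, anti-CD4, anti-CD8 and combined arms will run concurrently, matched for sex, cohort and total antibody. A combined arm alone is inadequate because, for at least one isolate in these mice, it survives better than either single arm, in which most animals die.

**Treatment.** Depleting antibody (200 µg, intraperitoneal) will be given on days −2, +3, +10 and +17, with selectivity verified in liver on day 8.

**Outcomes.** We will estimate differences from isotype in survival, daily weight and day 21 liver and spleen viral RNA. RNA estimates will apply to survivors and will not be taken as infectivity.

**Interpretation.** Published patterns vary by laboratory, so we will compare single and combined arms directly. Worse survival in a single arm will trigger replication. Otherwise, single arms will be assessed for dominance or compensation. Effects limited to weight or RNA will be pursued as a role in recovery.

**Decision.** Unless confidence intervals exclude prespecified worthwhile effects on all three outcomes, T-cell assays will stay in the vaccine panel.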